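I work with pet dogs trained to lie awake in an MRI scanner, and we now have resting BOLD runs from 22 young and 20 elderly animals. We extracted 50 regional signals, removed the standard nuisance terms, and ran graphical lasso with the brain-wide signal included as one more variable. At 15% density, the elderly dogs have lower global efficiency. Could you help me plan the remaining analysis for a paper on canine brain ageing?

Writing this up now could attribute to ageing a difference in how still the dogs lie. Graphical lasso is vulnerable to motion at about 5–25% density, and your additional variable is unlikely to change that.

Take the brain-wide signal g out beforehand: fit x = a + b·g + e per region, then rebuild the graphs from e. Retain unregressed graphs too, because removal can distort age contrasts. Support comes from limited human data, so check in your dogs whether efficiency's correlation with mean framewise displacement weakens, across matched densities from 2% to 50%.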